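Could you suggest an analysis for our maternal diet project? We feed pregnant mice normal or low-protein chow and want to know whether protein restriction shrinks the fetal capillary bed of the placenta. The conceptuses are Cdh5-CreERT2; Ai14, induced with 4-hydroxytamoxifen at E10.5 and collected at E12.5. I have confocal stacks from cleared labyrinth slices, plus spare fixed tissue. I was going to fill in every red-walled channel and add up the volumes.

Filling those channels would add maternal blood spaces to your capillary volume. Your pulse labels most fetal endothelium and about 70% of hematopoietic progenitors, but it also labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), which face maternal blood. Layer II (SynT-II) stays unlabeled. An apparent diet effect could therefore come from either circulation.

1. Section the spare tissue and stain for tdTomato, MCT1 for SynT-I, and MCT4 for SynT-II. MCT4 alone would make trophoblast look spared.
2. Resolve the layers by confocal microscopy. Expect a reporter-negative MCT4 band with red trophoblast on its maternal side and red endothelium on its fetal side.
3. Stain adjacent sections for Endomucin or CD34, and outline fetal vessels from that signal.
4. Across systematically sampled fields, divide fetal vessel area by labyrinth area to estimate volume fraction. Multiply by labyrinth volume, if available, for an absolute value.

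Evidence for this pattern is limited, and the size of the overestimate is unknown. Check both diet groups, and do not apply a correction factor to the existing stacks.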